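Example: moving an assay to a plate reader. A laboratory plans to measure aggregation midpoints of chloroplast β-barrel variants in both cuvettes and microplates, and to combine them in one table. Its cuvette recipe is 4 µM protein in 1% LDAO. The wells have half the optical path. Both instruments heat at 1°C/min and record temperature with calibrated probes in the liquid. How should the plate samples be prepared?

Lag between heater and sample would ordinarily be the chief concern, but both instruments measure the liquid itself.

The shorter path invites a subtler mistake: recovering signal by concentrating the whole recipe. This preserves proportions while altering the surroundings of every molecule, and the effects of the separate ingredients may not offset one another.

Doubling to 8 µM in 2% LDAO would probably raise the midpoint, judging from limited evidence on another barrel. The added detergent appears to give more protection than the added protein takes away, despite an existing abundance of micelles. Variants assigned to plates could then look superior in the combined table.

Preserving the detergent-to-protein ratio is thus no assurance of preserving the assay. On one plate, run a reference variant at 1.6 to 8 µM in 2% LDAO, alongside a fixed-ratio series from 2 µM in 0.5% to 16 µM in 4%. Check folding first and include matched blanks. Plot the series separately, since one may descend while the other rises. If the original recipe gives a clear, complete transition in the wells, retain it. Otherwise, adopt a stronger, well-folded condition on both instruments, and confirm that the reference midpoints agree before combining results.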